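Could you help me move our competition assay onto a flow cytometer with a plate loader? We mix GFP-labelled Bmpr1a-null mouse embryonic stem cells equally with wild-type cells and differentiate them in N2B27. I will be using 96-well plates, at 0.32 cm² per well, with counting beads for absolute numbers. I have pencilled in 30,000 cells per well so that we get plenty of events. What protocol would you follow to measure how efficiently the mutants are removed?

The most important change is to plate far fewer cells. Your plan exceeds 90,000 cells/cm², where the mutants may well be sheltered. They stay alive through the integrated stress response and its effector ATF4. Elimination needs proline from the medium to shut that response down, and dense wells probably exhaust it.

1. Seed about 6,400 cells per well, or 3,200 of each genotype, giving 20,000/cm². Pool wells if you need more events. Give monocultures 6,400 cells too.
2. Include totals of 3,200 and 12,800. Support for the density trend is limited and other labs' experience is mixed, so see whether it holds on your plates.
3. Feed the same volume every day, with about 0.2 mM proline. Resist adding a surplus, since another 0.5 mM causes apoptosis even in wild-type cells grown alone.
4. Harvest on days three and four, as competition only starts around day three. Divide each bead-corrected mutant count by the number of mutants seeded. Then calculate elimination = 1 − (coculture expansion / monoculture expansion).
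5. Adopt the density with the highest elimination and healthy monocultures. If the effect is weak, go lower first, watching for poor growth in very sparse wells.
6. Stain for ATF4 on day three. It should be high in mutants grown alone and low in mixed ones.
7. Switch some wells to proline-free medium for 48 hours from day one. Mutant ATF4 and survival should recover while differentiation continues, and half the normal proline should bring elimination back.
8. Treat other wells with 20 nM halofuginone, which activates the starvation response and should also rescue the mutants. A dose of 10 nM or less may fail.
9. Keep a few wells at your original density, assay their spent medium for proline, and test whether replenishing it restores killing. Depletion is still an inference, and the mutants might also protect each other.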